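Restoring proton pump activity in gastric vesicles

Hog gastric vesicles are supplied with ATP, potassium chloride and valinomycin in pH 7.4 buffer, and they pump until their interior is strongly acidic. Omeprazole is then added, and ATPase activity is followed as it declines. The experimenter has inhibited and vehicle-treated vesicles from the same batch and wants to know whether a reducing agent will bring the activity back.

The expected linkage depends on the pH that the drug has experienced. When omeprazole meets a protein at neutral pH without prior acid activation, it can form cysteine adducts that survive reduction, probably thioethers at benzimidazole carbon 2. Here the vesicle interior is acidic. The drug accumulates there and converts to its activated form, which reacts with cysteines on the luminal face of the pump. A disulfide is therefore the right expectation, and ordinary reduction with dithiothreitol (DTT) is appropriate.

1. Measure the activity of the inhibited and vehicle-treated vesicles.
2. Remove free drug by pelleting and resuspending the membranes, handling the controls identically.
3. Divide each preparation, and add DTT to one half and buffer to the other.
4. Assay at intervals until activity levels off, normalizing to protein content.
5. Express each activity as a fraction of its matching vehicle control, and calculate recovery as (after − before)/(1 − before).

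Activity should rise, although the speed and extent depend on reductant concentration and access to the bond. Read that rise as cleavage of the drug's disulfide with the pump.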